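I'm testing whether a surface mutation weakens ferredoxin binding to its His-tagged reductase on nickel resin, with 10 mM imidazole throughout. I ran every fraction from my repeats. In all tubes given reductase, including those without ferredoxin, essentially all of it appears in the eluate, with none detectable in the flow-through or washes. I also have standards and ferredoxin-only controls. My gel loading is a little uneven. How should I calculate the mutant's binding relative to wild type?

Use the reductase band as your loading control. That becomes misleading when imidazole strips bait and bound prey reduces the loss, giving stronger binders larger denominators. Your reductase is fully retained even alone, so ferredoxin has no loss to prevent.

Read both proteins off their own standard curves, remove the ferredoxin-only background, and divide the remaining ferredoxin by the reductase in that lane. Express the mutant's ratio as a fraction of the wild-type ratio at an equal dose, and summarize across your repeats.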